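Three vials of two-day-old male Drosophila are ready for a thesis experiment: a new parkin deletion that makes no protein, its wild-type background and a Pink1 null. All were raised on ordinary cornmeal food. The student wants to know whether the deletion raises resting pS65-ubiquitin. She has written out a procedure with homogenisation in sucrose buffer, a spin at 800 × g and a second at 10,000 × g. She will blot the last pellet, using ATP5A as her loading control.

Follow the phospho-ubiquitin from the fly to the gel. Pink1 marks damaged mitochondria, and without Parkin they persist, especially in muscle, becoming enlarged and broken. Most of the student's target therefore starts on physically abnormal particles.

Her procedure divides the total amount, T, among three places:

T = first pellet + second pellet + final supernatant.

Only the middle term reaches her gel. Oversized organelles could enter the first term, and small membrane fragments could enter the third. Which happens remains unproven, but the second pellet can miss most of the mutant's excess. Young controls have almost nothing to lose, so the error pushes her towards finding no difference. Even ATP5A bands would offer false comfort, because the marked mitochondria contain little ATP5A.

It follows that she should measure T, by putting detergent ahead of the first spin.

1. She chills RIPA buffer (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS) and adds protease and phosphatase inhibitors.
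2. For each sample, she drops ten whole males into 180 µL with 1.4 mm ceramic beads.
3. She bead-beats for 10 seconds three times, with cooling pauses, then allows 10 minutes on ice.
4. She clears the extract for 5 minutes at 21,000 × g, respins 90 µL of the liquid for 10 minutes, and saves 50 µL. These pellets can go because the membranes have already been solubilised.
5. She runs 30 µg in LDS buffer and calculates pS65-ubiquitin intensity divided by total-protein staining for each lane.

A parkin null should give strong signal against a nearly blank wild type, although that blank does not prove absence. Bands shared with the Pink1 null are nonspecific. Should she still want fractions, she can blot all three terms next to T for each genotype to see where the material goes.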